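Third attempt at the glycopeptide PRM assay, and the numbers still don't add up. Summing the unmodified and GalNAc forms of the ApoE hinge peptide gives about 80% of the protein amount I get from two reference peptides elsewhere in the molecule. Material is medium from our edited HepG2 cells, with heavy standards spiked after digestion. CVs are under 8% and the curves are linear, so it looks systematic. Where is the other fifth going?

My best bet is that it's in glycoforms you aren't monitoring. Secreted ApoE normally carries mono- and disialylated core 1 at Thr194, so your two forms only add up to the total if extension and sialylation are both absent. A GALNT edit leaves extension intact, while a COSMC or C1GALT1 knockout can leave sialyl-Tn, or core 1 from unedited cells. Even a clean COSMC knockout may retain a little core 1, since it removes the chaperone and leaves the synthase gene intact. That isn't seen consistently and is unlikely to explain a whole fifth, but check for T forms whatever the genotype.

Run an existing digest in discovery mode and look for the hinge peptide with sialyl-Tn, T, sialyl-T, disialyl-T or a second HexNAc, including missed cleavages. Then repeat the PRM with and without a broad-specificity sialidase, adding T as a target. A rise in the GalNAc form reveals sialyl-Tn, and a rise in T reveals sialylated core 1. If so, desialylate routinely and add a heavy T standard if needed. Sialidase plus O-glycosidase converts core 1 to the unmodified peptide, so you can test the balance with the standards you already own.

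Next comes incomplete digestion or peptide loss, neither of which standards spiked afterwards can correct. Thr194 is close to a tryptic site, and its glycan may slow cleavage. Compare four hours, overnight and overnight with a second dose of trypsin. If the ratio climbs, strengthen the digest. Adding the standards before digestion helps correct for losses, though not for missed cleavage.

The third candidate is the standards themselves, since a 20% concentration error leaves CVs and linearity looking excellent. Reference stocks that are weaker than labelled inflate total ApoE. Check that the two references agree individually, and get amino acid analysis on all four stocks.

The most useful control is E. coli ApoE spiked into blank medium, because it has no O-glycans. If its hinge peptide also reads 80%, suspect calibration or digestion. If it reads 100%, look to the glycoforms or the GalNAc standard. Meanwhile, report each form against total ApoE and leave the remainder unassigned, since normalising to their sum would overstate both.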